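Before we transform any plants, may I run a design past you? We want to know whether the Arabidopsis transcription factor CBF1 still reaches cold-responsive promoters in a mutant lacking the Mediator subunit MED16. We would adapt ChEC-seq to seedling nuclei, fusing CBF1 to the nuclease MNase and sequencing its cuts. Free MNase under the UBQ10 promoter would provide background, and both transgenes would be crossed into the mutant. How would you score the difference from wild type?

Plan to inspect the background lines before dividing by them. Budding yeast lacking Med16 shows increased signal from MED8-promoter free MNase. That need not carry over to a plant with another promoter, but a similar increase would drag down your mutant ratios even if CBF1 stayed put.

1. Compare free-MNase counts per million between genotypes at the promoters you will score, judging against replicate spread. Compare CBF1-MNase by immunoblot.
2. When both match, use fusion/control.
3. When fusion abundance differs, try rapid MED16 depletion if feasible, and repeat step 1.
4. When only the control differs, try an additional measure. In each library, divide signal in the 500 bp preceding each transcription start by signal in the 500 bp centered on that gene's end, and take log2. This requires gene ends that CBF1 avoids and whose accessibility the mutation does not selectively alter. It also requires low, comparable free-MNase ratios, well beneath the wild-type fusion's.

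In that last case, publish the gene-set changes found by both measures, and use chromatin immunoprecipitation if they conflict or those requirements fail.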